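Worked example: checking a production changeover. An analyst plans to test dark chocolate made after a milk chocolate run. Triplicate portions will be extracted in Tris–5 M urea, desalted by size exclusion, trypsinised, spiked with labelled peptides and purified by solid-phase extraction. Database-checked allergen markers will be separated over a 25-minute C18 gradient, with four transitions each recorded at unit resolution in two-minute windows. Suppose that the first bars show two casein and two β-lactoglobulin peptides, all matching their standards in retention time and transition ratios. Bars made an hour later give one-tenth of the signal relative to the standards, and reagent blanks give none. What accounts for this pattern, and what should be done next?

If a finding of milk were wrong, the likeliest unseen cause would be the chocolate itself. Reagent blanks contain no cocoa, so they cannot reveal matrix compounds that share a marker's masses at unit resolution. Such interference is credible for one transition. Here, however, it would have to reproduce the retention times and four-transition patterns of four peptides from two milk protein types, then fall tenfold while the recipe stayed constant. That is very unlikely. Changing ion suppression cannot reasonably explain the fall either, because the labelled standards experience it too.

Those standards are added after digestion, so they cannot reveal incomplete extraction, desalting losses or missed cleavage. These could understate the absolute milk content, but should affect both sets of bars similarly and cannot create milk peptides.

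The pattern indicates real milk carryover, diminishing as dark chocolate flushes the line. The later bars still contain milk. The affected product should be held, and milk protein quantified against chocolate calibrators taken through the whole procedure. Later bars and the incoming dark mass should also be tested to establish when levels fall below the action limit and whether an ingredient contributes a baseline. Cleaning or purge volume should then be adjusted and verified.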